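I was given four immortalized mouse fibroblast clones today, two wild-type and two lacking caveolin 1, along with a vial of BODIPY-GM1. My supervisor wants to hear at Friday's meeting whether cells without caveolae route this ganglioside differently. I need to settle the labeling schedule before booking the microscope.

Caveolae are a slow, minor entry route, and missorting without them emerges after hours of lipid excess. A quick label could miss it. I will leave 5 µM albumin-complexed probe on for 3 hours at 37 °C, wash, chase for 1 hour, and image live with LysoTracker. I expect a perinuclear pool in wild-type cells and bright lysosomal puncta in knockouts. Parallel 15-minute dishes are my control and should look alike. Reports from other labs are mixed, so I must check that the contrast holds in each clone.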